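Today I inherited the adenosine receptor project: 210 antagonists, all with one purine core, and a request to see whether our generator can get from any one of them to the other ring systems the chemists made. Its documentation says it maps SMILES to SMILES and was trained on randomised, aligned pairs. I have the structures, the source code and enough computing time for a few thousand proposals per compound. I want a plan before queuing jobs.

Normally I would canonicalise everything, or spread starting atoms across each molecule, but both often put a substituent at the front. A decoder raised on pairs with matching openings probably preserves that front and edits what follows. I would be shielding the outer rings and risking the purine. Moving the purine to the start is my main job, and could multiply sampled recall a few times over.

First, I will define the core as a substructure query and match it in every antagonist. Then I will shuffle repeatedly with RenumberAtoms, writing each version with canonical=False. Checking each renumbered match against _smilesAtomOutputOrder tells me which strings open with the core. Rooting alone won't do, since the path can exit after an atom or two. Where branches always interrupt, I will take the earliest completion. I will keep one string per compound, as dividing the budget among several is untested.

Next, because the core must stay, I will hand the decoder its opening tokens as though already produced. That needs no retraining and should add a little more. I must inspect each prefix for trapped substituents or closed-off positions.

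I will use multinomial sampling at temperature 1.2, abandon partial strings that cannot become valid, and aim for 5,000 outputs each. A few hundred would miss more scaffolds.

For scoring, I will extract Bemis–Murcko scaffolds. Recall is distinct known scaffolds recovered divided by scaffolds known, leaving the input's own out of both. I will report the mean over inputs and, separately, pooled recovery.

The support for all this is narrow, so a small subset goes first: canonical, randomly rooted, core-first and forced-prefix inputs, each under sampling and beam search at the full budget. Both core retention and recall should rise. If we switch to a model trained only on canonical strings, this plan no longer applies.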